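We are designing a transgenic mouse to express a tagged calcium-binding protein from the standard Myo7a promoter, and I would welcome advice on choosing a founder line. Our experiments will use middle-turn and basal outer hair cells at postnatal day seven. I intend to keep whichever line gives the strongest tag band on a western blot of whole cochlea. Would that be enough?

A strong band could select a line that expresses almost entirely in the wrong cells. In six-day-old Myo7a::Actin-GFP mice, this promoter labels inner hair cells but misses most outer ones, especially basally. If yours behaves similarly, a lysate would hide it. Stain a few day-seven cochleae per line for the tag and for MYO6, which marks hair cells. Keeping settings constant, score the positive fractions of inner and outer cells in each turn. Keep a line that covers your targets. If only inner cells are bright, try Pou4f3 regulatory elements, and adopt that candidate only after it passes the same count.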